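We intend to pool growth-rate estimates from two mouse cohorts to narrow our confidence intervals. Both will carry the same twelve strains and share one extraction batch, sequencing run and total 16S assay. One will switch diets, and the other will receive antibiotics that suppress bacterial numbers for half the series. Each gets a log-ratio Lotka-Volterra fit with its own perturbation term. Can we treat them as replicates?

Most people would ask about technical batch effects, but your shared processing deals with those.

I'd look instead at an assumption that suits one cohort much better than the other: both fits take total load to be steady. Whenever a baseline is assumed and is wrong, the discrepancy gets reported as biology. In flies, for instance, two copies of a pigment reporter sometimes give far more than twice the colour, nobody knows why, and anyone who assumes doubling underestimates gene silencing.

In your antibiotic cohort, the discrepancy probably lands in the growth terms, since they are intercepts. Pooling could then blend informative estimates with meaningless ones. From the little evidence available, widely varying load can erase the agreement between relative and absolute growth rates. Oddly, the interactions that it multiplies keep much of theirs, and perturbation effects keep nearly all.

For each cohort, divide the totals by their mean and work out the variance. If either is near or above 1, leave its relative growth rates out of the pool. Refit both cohorts on proportions multiplied by load, subtract the same reference strain's parameters, and check that they agree before combining them.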